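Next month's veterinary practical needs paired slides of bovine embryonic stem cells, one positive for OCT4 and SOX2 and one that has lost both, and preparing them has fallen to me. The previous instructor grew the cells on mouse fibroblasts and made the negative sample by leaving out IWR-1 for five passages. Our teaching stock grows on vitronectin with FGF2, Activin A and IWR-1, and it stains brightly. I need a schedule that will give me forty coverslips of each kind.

Following the old recipe could leave the class with two positive slides. Withdrawal works on fibroblasts, most likely because it exposes the cells to WNT from that layer. In our present conditions, both proteins can stay on for at least four passages without the inhibitor. I probably need to switch WNT on myself.

I will start a pilot now with four sets of wells. One keeps 2.5 µM IWR-1, one gets solvent only, one gets 3 µM of the WNT agonist CHIR99021, and one gets both drugs. FGF2 and Activin A stay at 20 ng/mL each. I will also repeat the old withdrawal on fibroblasts as a control, then stain everything after four to five passages.

Among the vitronectin wells, only the agonist without IWR-1 should turn negative. Protection in the wells with both drugs would support WNT as the cause. If so, CHIR99021 alone will supply my negative coverslips.

This behavior is not consistent across labs, so I will inspect the solvent wells before scaling up. If they fade too, our line still needs IWR-1, and simple withdrawal will serve.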